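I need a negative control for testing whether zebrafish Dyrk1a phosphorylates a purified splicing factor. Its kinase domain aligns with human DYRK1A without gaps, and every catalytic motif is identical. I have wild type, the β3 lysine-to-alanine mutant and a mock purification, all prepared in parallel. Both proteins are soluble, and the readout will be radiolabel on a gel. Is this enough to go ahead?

Yes, use the lysine mutant you have. Substantial activity after this substitution is a concern when a kinase has unusual conserved motifs or large inserts in its catalytic core, and then it pays to compare several candidate controls. Your alignment shows neither feature. The enzyme matches a well-characterised DYRK that depends on this lysine, so near-background activity is the reasonable expectation.

Run a short wild-type time course and choose a point where incorporation is still linear. Then incubate equal amounts of wild type and mutant with the splicing factor, including the mock preparation and a substrate-only lane. Add a kinase-only lane too, so that autophosphorylation is not mistaken for substrate labelling.

Stain the gel to confirm loading, quantify a single unsaturated exposure and repeat the experiment independently. Subtract the mock signal and express the mutant as a percentage of wild type. Clear labelling with wild type and a mutant lane close to mock will support direct phosphorylation in vitro. There is no reason to delay for additional constructs.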